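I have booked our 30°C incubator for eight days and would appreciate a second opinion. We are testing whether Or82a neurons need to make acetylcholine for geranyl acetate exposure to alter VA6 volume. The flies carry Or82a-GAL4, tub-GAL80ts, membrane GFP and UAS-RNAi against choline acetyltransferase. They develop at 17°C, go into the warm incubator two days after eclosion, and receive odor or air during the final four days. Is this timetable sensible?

Yes, keep your booking. What decides the matter is how you are reducing transmission. Had you chosen tetanus toxin light chain, strong expression in such young adults could have damaged the very axons you outline. I would then have suggested waiting until about day eight at 17°C and inducing for roughly four days at 27.5°C. That precaution concerns the toxin itself, and you are depleting an enzyme by RNAi. You benefit from full induction and from time for existing protein to turn over.

Put a matched control hairpin through the same eight days at 30°C, and split each genotype between odor and air. Verify that the knockdown has taken effect by the time exposure begins, for instance by recording odor responses in projection neurons, because residual enzyme may sustain release.

Dissect all four groups at the same age and trace VA6 without knowing their identities. Express each volume relative to the median of air-treated flies with the same hairpin, then test whether the odor effect differs between hairpins.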